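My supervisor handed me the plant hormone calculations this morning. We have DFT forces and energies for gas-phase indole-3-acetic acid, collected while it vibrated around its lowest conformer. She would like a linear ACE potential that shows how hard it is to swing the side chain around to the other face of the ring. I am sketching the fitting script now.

That swing crosses geometries I haven't sampled. Removing the average energy would flatter my test error slightly, but it would also imply that dismantling the hormone is free, and the predicted barrier could collapse into a valley.

So I'll run each element as a solitary atom, in its ground spin state, with our DFT setup unchanged. Those energies become my fixed one-body terms. I'll train on forces plus whatever energy remains after subtracting every atom's reference, with no centering or intercept. The evidence behind this is slim, so I'll also scan the swing with DFT.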